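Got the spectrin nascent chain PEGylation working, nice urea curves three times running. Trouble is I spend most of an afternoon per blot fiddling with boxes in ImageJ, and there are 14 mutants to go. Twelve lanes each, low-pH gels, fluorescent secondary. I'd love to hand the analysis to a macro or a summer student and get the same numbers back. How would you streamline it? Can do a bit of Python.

I'd write a short Python script that integrates lane profiles, because box placement and background choice are where both the time and the subjectivity come in. Keep the loading order and scan settings fixed, and export raw 16-bit TIFFs with a CSV listing mutant, lane and urea concentration.

Have the user click the centres of the first and last lanes, then interpolate the other ten. Sum across the central two thirds of each lane, subtract a straight baseline drawn between band-free regions, and integrate fixed-width windows around the unmodified and PEGylated peptidyl-tRNA. Centre the windows on each lane's own peaks, because peptidyl-tRNA can run faster on these gels after incubation at intermediate urea concentrations, so a straight row of boxes may clip it. Where a band is faint, interpolate from neighbouring lanes, and make the PEGylated window wider because it smears. PEGylated over total signal then cancels loading differences. NumPy, tifffile and SciPy's find_peaks and curve_fit cover everything, including your two-state fit.

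Save the clicked coordinates and an overlay of the windows for every blot, and flag saturated pixels or unusually low lane totals. The student then only has to click, inspect and record any exclusions. A dip in band position mid-series is no reason to exclude lanes if the bands stay resolved. If in doubt, check that RNase A treated portions run level.

Validate on your three existing blots, with both of you running them independently. If the midpoints match your manual values within replicate scatter, freeze the settings for all 14 mutants. Expect a day or two of coding, then minutes per blot. If lanes smile or wander, click each one individually.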